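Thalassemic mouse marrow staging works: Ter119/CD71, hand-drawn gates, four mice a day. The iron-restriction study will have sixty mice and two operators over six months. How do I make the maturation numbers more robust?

Add CD44 and stage live Ter119-positive singlets by CD44 versus forward scatter, because iron restriction raises CD71 independently of maturation. Cell size can shift too, so include a DNA dye to separate reticulocytes and validate the gates with sorted cytospins in a pilot covering both diets.

Then lock one gating template, with written adjustment rules anchored to a normal-diet wild-type mouse run each day. Reserve single antibody lots, stain fixed cell numbers, and maintain cytometer targets with beads.

Balance groups across days and operators, and analyze blind. Have both operators process the same marrow initially and monthly to catch drift.

Report cells per femur using counting beads alongside percentages, and include run day in your model. Take spleens too, since much thalassemic erythropoiesis happens there.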